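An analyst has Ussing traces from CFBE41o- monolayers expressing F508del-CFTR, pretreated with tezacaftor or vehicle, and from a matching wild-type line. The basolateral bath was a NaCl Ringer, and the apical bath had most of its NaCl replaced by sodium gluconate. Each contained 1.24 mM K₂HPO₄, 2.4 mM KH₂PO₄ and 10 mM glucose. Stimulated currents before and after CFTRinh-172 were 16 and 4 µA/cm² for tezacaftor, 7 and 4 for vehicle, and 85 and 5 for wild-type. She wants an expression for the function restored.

The usual approach divides the corrected CFTR current by the wild-type current. Its weakness is that division cancels only those influences that scale both currents equally. Following the signal from its source shows whether that matters here.

1. The stimulated plateau is the sum of CFTR current, I, and a background, B. Full inhibition leaves B, so subtracting the final level from the plateau gives I.

2. CFTR current is the product of channel density, open probability and single-channel current: I = N × Po × i. Identical baths and stimulation give the groups comparable driving forces, so their ratio mainly reflects the number and activity of channels.

3. Let f be the fraction of current retained in a given bath, relative to one with millimolar phosphate and apical sodium. The measured ratio is then R(measured) = R(reference) × f(mutant)/f(wild-type).

4. In a phosphate-free bath, f(wild-type) stays near one, but f(mutant) falls, to roughly 0.25 to 0.4 after lumacaftor. Removing apical sodium also forfeits the enhancement. The factors then fail to cancel, and rescue is understated. Sodium-coupled phosphate uptake may help the mutant channel open, although that mechanism is unproven.

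5. Now insert the actual conditions. Both baths held 1.24 + 2.4 = 3.64 mM phosphate, and the gradient was made with sodium gluconate, which preserves apical sodium. These baths meet the reference condition, so both factors equal one and the ordinary ratio applies.

6. Subtraction gives 16 − 4 = 12 µA/cm² for tezacaftor, 7 − 4 = 3 for vehicle, and 85 − 5 = 80 for wild-type.

7. Normalization gives 100 × 12/80 = 15% for tezacaftor and 100 × 3/80, or about 4%, for vehicle.

The analyst should report those two percentages with their replicate spread and the solution recipes. Her existing traces answer the question without adjustment or further recording.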